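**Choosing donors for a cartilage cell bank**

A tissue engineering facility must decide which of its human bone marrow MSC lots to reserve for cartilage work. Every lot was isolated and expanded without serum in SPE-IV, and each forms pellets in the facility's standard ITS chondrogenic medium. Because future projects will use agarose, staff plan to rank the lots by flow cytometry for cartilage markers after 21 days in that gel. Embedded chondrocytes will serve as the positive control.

A ranking of chondrogenic capacity is meaningful only if the assay keeps the cells alive. Standard pellet medium can fail to sustain these MSCs in agarose for even ten days, while the chondrocyte control remains healthy. Marker percentages would then describe whichever cells remained, and a useful lot might be rejected. Gating out dead cells cannot repair that loss. The remedy is to retain 5% expansion medium during all three weeks, which protects viability and allows conversion.

1. Use one formulation for all lots. Supplement high-glucose DMEM with SPE-IV (5%), ITS (1%), sodium pyruvate (1 mM), ascorbate-2-phosphate (50 µg/mL), dexamethasone (100 nM), penicillin/streptomycin (1%), BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL).
2. Set 900,000 first-passage cells in each 100 µL disk of 2% low-melting agarose, and place replicates in 24-well plates.
3. Give fresh supplemented medium on days 1, 2 and 3, then every two to four days.
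4. Verify survival for each lot around day 10 by live/dead imaging of undigested disks, including some grown without SPE-IV. Support for the supplement comes from one laboratory, and the size of its benefit is uncertain. Resolve poor survival before ranking any lot.
5. At day 21, treat each disk with 500 µL of 100 U/mL agarase at 37°C for one hour.
6. Stain with a fixable viability dye and for surface integrin α10, then fix, permeabilize and stain for procollagen IIB. Allow for roughly half the cells being dead, perhaps through extraction.
7. Rank the lots by conversion, calculated as 100 × live IIB-positive cells ÷ all live cells.

Do not rank on α10 alone, which undercounts, or on deposited collagen II, which may not yet have appeared. The score describes early differentiation, so long-term matrix production needs its own test.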